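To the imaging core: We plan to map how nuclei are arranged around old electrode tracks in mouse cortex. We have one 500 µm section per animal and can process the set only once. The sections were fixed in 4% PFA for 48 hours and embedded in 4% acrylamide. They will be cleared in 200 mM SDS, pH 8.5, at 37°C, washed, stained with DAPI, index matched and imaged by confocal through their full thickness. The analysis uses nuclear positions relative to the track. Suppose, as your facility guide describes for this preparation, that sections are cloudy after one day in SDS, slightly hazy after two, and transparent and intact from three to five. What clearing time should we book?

Your sections get one run, so the booking needs some room for error on both sides. At two days they are still hazy, which would probably dim the deepest nuclei and make them harder to separate. From three to five days they are transparent and intact, so the choice lies within that window.

A guide's timing can mislead if it was worked out for thinner or more lightly fixed tissue, but this one describes your preparation, so the 48 hours in PFA and the acrylamide are already accounted for. The feature it may not capture is the old track. A glial scar is denser than the surrounding cortex and could clear somewhat more slowly. It is also narrow and reached from both faces of the section, so I would expect a modest lag at most. That favors going a little beyond the earliest clear day.

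Longer exposure to SDS can strip proteins, which would matter if you needed a delicate antigen or a fluorescent protein. You are staining DNA afterward, and it should be well retained in fixed, embedded tissue over this period. Any iron pigment left from old bleeding is unlikely to disappear with extra detergent, so it gives no reason to extend the run.

Swelling is more relevant because you are measuring positions. Much of it usually reverses during index matching, and stopping a day earlier would not eliminate it. Giving every section the same schedule should keep animals comparable, with distances understood as those in processed tissue.

Book four days in SDS at 37°C for the whole set. That allows a day beyond first transparency and stays a day short of the longest time described as intact. As the one precaution, photograph each section before clearing and after index matching so that you can account for any change in scale. I am quite confident that four days will serve your analysis, and I would not spend a section on a pilot.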